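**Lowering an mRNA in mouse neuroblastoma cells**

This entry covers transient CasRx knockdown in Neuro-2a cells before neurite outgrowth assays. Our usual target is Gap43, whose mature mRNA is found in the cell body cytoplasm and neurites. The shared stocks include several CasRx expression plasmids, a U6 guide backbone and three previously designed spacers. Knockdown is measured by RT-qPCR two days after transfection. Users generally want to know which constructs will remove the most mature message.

Most people would first put a spacer in the U6 backbone and add an export signal to CasRx. That may give some knockdown, but U6 guides remain mostly nuclear wherever the protein is sent, leaving cytoplasmic CasRx short of guide. The important change is to express the guide from a modified U1 cassette, so that it is capped and exported.

1. **Begin with about 400 bp of the human U1 snRNA promoter.** This puts the guide on the snRNA export route.
2. **Start the transcript with adenosine.** Guanosine is less effective, and a pyrimidine makes initiation imprecise.
3. **Replace the whole snRNA body with the direct repeat followed by a 23-nucleotide spacer.** This is the order CasRx needs. Existing spacers can be reused.
4. **Check that stem-loop 4 and the Sm site are gone.** An Sm site would bring the guide back into the nucleus.
5. **Retain the roughly ten native downstream nucleotides, then the U1 3′ box.** The box directs end formation, so add neither a polymerase III terminator nor a polyadenylation signal. A few extra nucleotides on the guide's tail appear harmless.
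6. **Choose CasRx with no localisation tag.** Nuclear signals put it in the wrong compartment, and it tends to work better untagged than export-tagged.
7. **Run the same spacers in both backbones.** Normalise Gap43 to a stable reference transcript, then divide by the value for that backbone's own non-targeting guide. This separates targeting from effects of the vector.
8. **Check guide location by RNA FISH in cells that also express CasRx.** Free U1 guides seem to be unstable, so a dim guide-only sample does not indicate failed cloning.

Experience with this cassette comes from transient transfection of human lines, mostly with reporters. Complete step 7 before relying on it in mouse cells. Viral delivery and use in animals remain untested.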